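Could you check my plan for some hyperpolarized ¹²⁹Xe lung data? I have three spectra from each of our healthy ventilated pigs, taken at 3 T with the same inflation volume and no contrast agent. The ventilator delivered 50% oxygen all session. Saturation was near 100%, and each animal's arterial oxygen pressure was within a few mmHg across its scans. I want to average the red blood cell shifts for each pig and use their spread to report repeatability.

Averaging scans from fully saturated animals is standard, and its weakness is that equal saturation can conceal unequal oxygen pressures. In pigs, unlike people, the red cell shift drops with oxygenation, apparently by about 2 ppm from 40% to 100% oxygen, while the membrane peak stays fixed. That matters only when pressure differs between scans, and yours was steady within each animal. Go ahead and take each pig's mean, report the pooled within-animal standard deviation as repeatability, and state the oxygen conditions. No correction is needed.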